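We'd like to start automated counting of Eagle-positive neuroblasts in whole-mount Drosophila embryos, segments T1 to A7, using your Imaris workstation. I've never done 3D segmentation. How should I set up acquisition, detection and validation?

I'd use Imaris Spots rather than full segmentation, since you only need counts. Detect cells with the neuroblast marker Deadpan, then classify them by Eagle intensity, because Eagle also labels progeny.

Expect four per abdominal hemisegment (NB2-4, NB3-3, NB7-3 and NB6-4, if you include this glioblast) but five in the thorax, so don't tune the software to four everywhere. The extra cell, provisionally NB3-4, is Msh-positive and sits just medial to the Msh-negative NB3-3.

1. Stain for Deadpan, Eagle, Engrailed (for segment boundaries) and DAPI, swapping DAPI for Msh in your validation embryos. Choose a narrow age window at stage 12, after delamination and before thoracic counts fall at stages 13 to 15. Mount with coverslip spacers.

2. Use a confocal with a 40x oil objective, a 1 Airy unit pinhole, roughly 0.2 to 0.3 µm pixels and 0.5 to 1 µm z-steps. Scan sequentially, avoid saturation and keep settings constant. The germ band is still retracting, so posterior segments may lie dorsally. Mounting between two coverslips lets you image both sides.

3. Check the imported voxel size and measure about ten nuclei in Slice view. Use that diameter, probably 4 to 6 µm, for Spots on the Deadpan channel, with background subtraction on. Increase the z diameter if nuclei split vertically.

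4. Adjust the Quality threshold on three to five embryos, then filter by mean Eagle intensity, using neighbouring negative neuroblasts as your reference. Assign segments manually from the Engrailed stripes, save the parameters and export counts per hemisegment.

5. Validate on five to ten fresh embryos covering every genotype, counted by hand blind to the software's result. Record misses and false detections separately, since they cancel in totals. Aim for about 95% precision and recall, with no bias by genotype or depth. How often all five thoracic cells are detectable is uncertain, so estimate that from your hand counts.

Inspect unexpected counts by eye, particularly because Deadpan disperses during mitosis and newborn daughters can briefly retain it. A thoracic four may hide a missed or merged cell. Treat the embryo as your replicate.

If touching nuclei defeat Spots, try Cellpose in 3D. If deep segments are too dim, flat preparations help more than threshold adjustments. Run a small pilot first, as for only a couple of dozen embryos, correcting spots by hand may be quicker than perfecting the automation.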